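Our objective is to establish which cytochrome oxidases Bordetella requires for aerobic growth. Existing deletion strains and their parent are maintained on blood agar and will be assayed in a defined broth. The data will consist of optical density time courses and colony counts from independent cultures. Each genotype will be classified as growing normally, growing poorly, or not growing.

No genotype will be classified from direct inoculation alone, because the preceding medium can prevent a capable respiratory mutant from starting. Any strain that fails will be restreaked once, alongside wild type, on the assay broth solidified with about 1.5% agar. Broth will then be seeded at matched density from each plate type. Growth solely from defined agar will indicate culture history, subject to sequencing for suppressors. Failure by both routes will suggest a defect in that broth. This effect is known from just one background, Cta1-only B. bronchiseptica, so rescue will not be presumed.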